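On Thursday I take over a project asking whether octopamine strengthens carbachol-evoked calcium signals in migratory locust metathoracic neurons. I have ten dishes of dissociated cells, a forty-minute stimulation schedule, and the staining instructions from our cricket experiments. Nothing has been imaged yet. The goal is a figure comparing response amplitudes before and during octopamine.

I cannot assume the cricket recipe transfers. Cultured locust neurons quickly compartmentalize and eject several AM dyes, which could hide any enhancement. I will begin with 8 µM Cal-520 AM in L15 with 10 mM HEPES, pH 7.3, for 90 minutes at 30 °C. Its support comes from antennal lobe cultures, so my thoracic cells need checking. Separate dishes will receive the ionophore calcimycin, at 5 µM, at the start or at forty minutes. Unless both respond strongly and similarly, I will adjust the loading or shorten the schedule.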